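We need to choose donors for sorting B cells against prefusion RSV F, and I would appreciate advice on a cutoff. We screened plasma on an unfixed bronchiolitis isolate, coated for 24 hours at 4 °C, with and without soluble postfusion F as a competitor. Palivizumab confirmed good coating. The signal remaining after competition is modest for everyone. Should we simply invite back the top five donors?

Repeat the screen before choosing. Many clinical isolates keep better at 20 °C than at 4 °C, and your coating may have removed much of the prefusion target without affecting palivizumab binding. That could obscure your best donors, and no cutoff would recover them.

Coat a fresh aliquot at 20 °C, initially for one to two hours, and run the competition immediately. Your isolate's sensitivity is unknown, so compare both coating procedures using prefusion-specific AM22 alongside palivizumab. If refrigeration selectively lowers AM22 binding, discard the old ranking and recruit from the new one.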